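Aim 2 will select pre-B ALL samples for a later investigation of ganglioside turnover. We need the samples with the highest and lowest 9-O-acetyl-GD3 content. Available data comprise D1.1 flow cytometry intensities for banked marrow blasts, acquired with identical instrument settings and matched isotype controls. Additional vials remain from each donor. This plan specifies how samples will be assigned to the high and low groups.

Antibodies against 9-O-acetyl-GD3 recognize a glycan and also bind numerous proteins in pre-B ALL extracts. Fluorescence may therefore overstate the lipid by an unknown amount, which isotype subtraction cannot remove.

Group assignment will rest on lipid measurements. We will extract equal numbers of blasts without alkaline treatment, quantify 9-O-acetyl-GD3 by mass spectrometry and rank samples by amount per cell. Samples will not be preselected by brightness, since protein binding could alter their order.

Protein binding will be assessed in parallel by D1.1 immunoblotting of lysates made in 1% Triton X-100 at pH 7.4. Sufficient O-acetylation persists through SDS-PAGE and transfer for detection. We anticipate multiple bands, including one near 75 kDa and one near 100 kDa attributed to sialylated nucleolin. Because that assignment is indirect for D1.1, and its generality across patients is uncertain, we will also probe immunoprecipitated nucleolin.

Flow results will be reported as D1.1 reactivity. Blot intensities will not serve as correction factors, because lysates do not represent the accessible cell surface. A bright sample with little measured ganglioside will enter the low group.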